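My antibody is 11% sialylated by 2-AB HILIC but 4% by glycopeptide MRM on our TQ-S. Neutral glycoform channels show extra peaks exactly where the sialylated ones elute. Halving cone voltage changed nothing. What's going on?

The extra peaks suggest that sialylated glycopeptides are losing sugars after the column but before Q1. Loss in the vial would give peaks at the normal neutral retention times. On a TQ-S, I'd first suspect desolvation temperature and gas flow, then capillary voltage. Sugars can be lost during spraying and drying, which halving cone voltage wouldn't prevent.

Reinject one digest while varying those three together, starting near 350 to 450 °C, 400 L/h and 3 kV for 0.15 mL/min. Faster LC flows may need more gas. Follow the ratio of each extra peak to its sialylated parent, since overall signal will change too. If it falls, keep the gentlest settings with adequate sensitivity. Source offset is less likely to matter, but your peptide may behave differently, so also try lowering it stepwise, say from 50 to 20 V.

If the ratio doesn't move, check whether the signal is leaking between channels, as they share oxonium products. Add a dummy transition with an empty precursor mass directly after a sialylated one. A peak there indicates crosstalk, so reorder the transitions or lengthen the interchannel delay. Also tighten Q1 to unit resolution to test for overlapping precursors or adducts.

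Fragmentation may explain only part of the gap. Add the extra peak areas back to the sialylated total to estimate how much. The remainder is probably lower response, because sialylated forms differ in charge distribution and fragment yield. Optimise their collision energies, check both 2+ and 3+ precursors, and confirm that both methods count the same glycoforms. Then calibrate response factors against HILIC at your final source settings, and report the 11% meanwhile.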